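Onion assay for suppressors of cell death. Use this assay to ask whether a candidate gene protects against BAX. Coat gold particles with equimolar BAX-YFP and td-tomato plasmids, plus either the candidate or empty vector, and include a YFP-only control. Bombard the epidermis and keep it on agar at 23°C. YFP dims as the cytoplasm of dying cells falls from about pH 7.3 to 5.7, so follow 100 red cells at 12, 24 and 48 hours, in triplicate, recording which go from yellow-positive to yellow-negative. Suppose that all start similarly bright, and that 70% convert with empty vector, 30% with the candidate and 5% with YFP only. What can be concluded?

I want to check first whether the candidate could look protective just by reducing the dose of BAX. An extra expressed gene can compete for transcription or translation, and less BAX would mean less death. However, the plasmids are equimolar, the control receives empty vector, and the cells start similarly bright. Because the YFP is fused to BAX, that brightness reports on the killer protein itself. A dose difference large enough to more than halve conversion would probably have been visible.

Could yellow disappear for reasons other than death? Bleaching and bombardment injury should also affect the YFP-only cells, and just 5% of those convert. Selective breakdown of the fusion by the candidate would create more yellow-negative cells, which is the opposite of the result. Meanwhile td-tomato, with a pKa near 4.7, stays bright at pH 5.7, so the same cells can be followed as their YFP fades.

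That leaves me wondering whether the candidate could hold up cytoplasmic pH while the cells die anyway. It would have to do so in about 40% of all the cells followed. A dying cell loses the membrane integrity and energy supply needed to keep its cytoplasm neutral beside a large acidic vacuole, so sustained fluorescence in dead cells seems unlikely. Checking for cytoplasmic streaming or plasmolysis would be an easy confirmation, but nothing here points to that artefact.

I would conclude that the candidate protects onion epidermal cells against BAX-induced death, as reported by acidification, over the 48 hours observed. Subtracting the 5% background, conversion falls from 65 to 25 percentage points, which is roughly 60% suppression. The protection is partial, and the experiment does not say whether it is permanent or a delay, or whether the candidate acts on BAX directly or further downstream.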